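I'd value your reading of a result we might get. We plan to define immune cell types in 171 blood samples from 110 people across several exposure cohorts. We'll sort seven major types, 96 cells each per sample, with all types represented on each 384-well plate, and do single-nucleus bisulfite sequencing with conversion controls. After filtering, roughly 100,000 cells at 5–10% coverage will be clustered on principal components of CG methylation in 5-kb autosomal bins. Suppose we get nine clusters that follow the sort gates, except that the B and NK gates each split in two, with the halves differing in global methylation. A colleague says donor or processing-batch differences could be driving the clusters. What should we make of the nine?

CG methylation records lineage and differentiation across thousands of regions, so even sparse coverage separates immune types, generally far more strongly than it separates donors. Your design also puts every type on each plate and draws all seven from each sample. If donor or batch effects were driving the clustering, they should cut across gates or split most of them, yet your clusters follow the gates and five remain whole. Conversion failure would likewise not single out B and NK cells.

I would read the nine as real populations. The B halves are probably naive and less methylated memory cells, and the NK halves probably reflect maturation states. Marker-gene methylation will let you name them.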